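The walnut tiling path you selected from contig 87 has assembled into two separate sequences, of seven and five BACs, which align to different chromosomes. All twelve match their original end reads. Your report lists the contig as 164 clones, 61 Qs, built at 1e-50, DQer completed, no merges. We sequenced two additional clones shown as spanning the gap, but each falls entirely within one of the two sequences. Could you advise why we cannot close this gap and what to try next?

The gap almost certainly doesn't exist: contig 87 is two unrelated regions joined in error. With 61 Qs among 164 clones (37%, against a usual limit of about 10%), I should have flagged it before selecting a path, and I'm sorry for the wasted sequencing. Please don't sequence any more spanning clones.

"DQer completed" only means that Q-rich contigs were retried at stricter cutoffs, and a strong false link can survive that along with its Qs. The matching end reads argue against a picking error, and with no merges, the join dates from the initial build. The link could be a mixed fingerprint from two clones in one well, a chimeric BAC or shared repeat bands. I would proceed as follows.

1. Align all available end reads from the 164 clones, with repeats masked, to the walnut reference and your two sequences, and mark where the chromosome changes along the contig.

2. Inspect the fingerprints there. One or two bridging clones with unusually many bands suggest mixed wells, a clone with ends on different chromosomes suggests a chimera, and a deep stack sharing the same bands suggests a repeat.

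3. Check the two extra clones first by comparing their fingerprints with digests predicted from their sequences. Surplus bands matching the other side would show that the fingerprint was mixed and only one component was sequenced. Fingerprinting six to eight colonies from each original well can confirm this.

4. Remove the suspects and rebuild at 1e-50, tightening toward 1e-70 if needed. If they were the link, expect at least two contigs with far fewer Qs. Tightening alone often fails to break such joins, so if it stays whole, split it manually by chromosome assignment and leave ambiguous clones out. Check that each piece maps to one region.

5. Use your markers to identify which piece holds your target, then extend it with low-copy sequence from its end, searching the BAC end reads or screening the library.

Both assemblies should remain usable. Before ordering more clones, the other paths I selected need the same end-read check, in order of Q fraction and starting with contigs at about 20% or more. Q fraction doesn't predict false joins in every map, so check the low-Q contigs too and let the alignments decide any split.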